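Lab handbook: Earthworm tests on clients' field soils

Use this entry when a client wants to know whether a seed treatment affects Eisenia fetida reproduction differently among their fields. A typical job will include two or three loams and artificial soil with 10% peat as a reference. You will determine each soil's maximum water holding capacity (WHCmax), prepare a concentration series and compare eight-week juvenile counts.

Counts come from worms living in soils whose differing pores make equal percentages of WHCmax give unequal suctions.

1. Measure retention curves at vessel packing, since packing alters pores.
2. Read volumetric water content at pF 1.6 (−40 hPa) to equalize availability. Controls are valid there, although improvement over 60% is unproven.
3. Multiply by water density and divide by dry bulk density, so water can be weighed in.
4. Wet vessels individually to limit compaction, counting existing and dosing water. Follow the target even when loams need 65–80% against artificial soil's 55%.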